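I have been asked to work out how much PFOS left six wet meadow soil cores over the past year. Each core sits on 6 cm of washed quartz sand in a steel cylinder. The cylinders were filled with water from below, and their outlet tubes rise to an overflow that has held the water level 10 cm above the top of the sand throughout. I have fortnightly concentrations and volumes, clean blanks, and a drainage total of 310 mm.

Most people would begin by multiplying each concentration by its volume and adding up the masses. Is there any reason not to? That sum misleads when a sand bed drains, because PFOS collects at the air-water interfaces in its pores. A centimetre of drained coarse sand can delay arrival by something like 65 mm of drainage, which would be serious with only 310 mm available.

But these overflows keep the water level above the sand, and filling from below will have displaced most of the air. The beds have stayed submerged, so they offer very little interface, and quartz itself sorbs little. With a porosity near 0.35, a 6 cm bed holds about 20 mm of water, which is a small lag against the year's flow. Any retention in the unsaturated soil higher up belongs to the behaviour we want to measure.

I will therefore do the ordinary calculation. I will sum concentration times volume for each core, divide by its cross-sectional area, and report the mean annual loss with the spread among the six cores.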